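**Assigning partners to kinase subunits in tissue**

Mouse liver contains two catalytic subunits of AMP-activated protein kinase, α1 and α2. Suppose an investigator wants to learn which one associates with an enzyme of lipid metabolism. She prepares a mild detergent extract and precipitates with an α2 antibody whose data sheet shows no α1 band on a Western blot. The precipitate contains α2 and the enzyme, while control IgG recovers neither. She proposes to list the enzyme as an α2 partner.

That conclusion requires the antibody to be selective in native extract. The data sheet describes denatured proteins, and IgG measures only general stickiness. Neither would reveal capture of folded α1 together with its partners.

The decisive control is to repeat the precipitation, unchanged, with α2-knockout liver. Knockdown is weaker because residual α2 could explain any signal. After comparing the antibody's target region in the two subunits, obtain a selective α1 detection antibody. Probe input, IgG and precipitate from each genotype for α1, α2 and the enzyme, placing the similarly sized subunits on duplicate membranes. Even α1 that is undetectable in the input may be concentrated on the beads.

Loss of α1 and the enzyme from the knockout precipitate, with both retained in its input, shows that recovery requires α2. Persistence of both above IgG shows cross-reaction and leaves the subunit unresolved, without excluding α2. A compensatory rise in α1 can magnify this signal, so the inputs must be compared. An unresolved assignment calls for a different antibody validated by knockout precipitation.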